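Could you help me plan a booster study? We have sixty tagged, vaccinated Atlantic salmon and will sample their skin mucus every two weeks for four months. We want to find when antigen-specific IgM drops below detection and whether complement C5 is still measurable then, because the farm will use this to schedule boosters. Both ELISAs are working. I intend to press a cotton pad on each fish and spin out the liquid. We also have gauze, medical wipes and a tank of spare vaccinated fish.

Choose an absorbent for each protein before you start. Absorbents retain proteins selectively, so even identical cotton pads could make IgM vanish early and bring your booster date forward. In salmon mucus, cotton tends to lose both your targets, wipes preserve specific IgM but lose C5, and gauze does the reverse. The evidence covers few products, and gauze is unproven on live fish, so test your supplies.

1. Scrape mucus from about twenty spare fish. Divide each sample into four 300 µL aliquots.
2. Load three into 0.45 µm centrifugal filters holding comparable amounts of wipe, gauze or cotton. Load the fourth into an empty filter as the control.
3. Spin at 13,000 × g for ten minutes at 4°C. Assay both proteins, keeping matched aliquots on one plate.
4. Read concentrations from a standard or reference dilution curve. Calculate percentage recovery as 100 × absorbent concentration / control concentration.
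5. For each protein, choose the material with high, consistent recovery. Look closely at weak samples, since these will decide your date. Use a single material only if it passes for both.
6. Confirm that your choices yield enough liquid from live fish without damaging skin.
7. At each visit, lay separate 2.5 × 7 cm pieces on untouched skin until wet, about fifteen seconds. Fix each material's position, because IgM can read higher near the tail.
8. Put each piece in its own filter tube on ice and spin within two hours. Never pool materials. Label filtrates by analyte and freeze them at −80°C.
9. Start IgM at a 1:2 dilution and count it as detected when it exceeds the negative control by three standard deviations. If early samples fail, consider an amplified ELISA. Serum is a poor substitute for either mucus measurement.

You can then estimate when IgM becomes undetectable. Repeat the recovery test if you change brands.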